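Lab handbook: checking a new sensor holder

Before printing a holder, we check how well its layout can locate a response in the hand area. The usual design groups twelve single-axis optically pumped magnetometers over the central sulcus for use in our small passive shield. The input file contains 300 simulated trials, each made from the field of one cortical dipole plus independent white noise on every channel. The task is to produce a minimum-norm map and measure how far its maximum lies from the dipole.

1. Confirm what noise the file contains, because that determines the cleaning required. Real recordings in this shield can retain large, nearly uniform fields after reference regression. Homogeneous field correction may then be worth losing half the amplitude. These trials contain only independent channel noise, so proceed without it, as there is no shared interference to remove.

2. Apply the usual 3–150 Hz filter and average the trials, so that the bandwidth matches our experiments.

3. Estimate the noise covariance from the baselines and whiten at full rank, because no spatial dimensions have been projected out.

4. Compute the minimum-norm map with the original lead field, which matches these unprojected data. Record the distance between its maximum and the known dipole.

5. Map the norm of each location's lead field. If the target lies where sensitivity is low, move the cluster, because estimates there are untrustworthy.

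6. Label the result as a best case. It tests geometry, so the cleaning of real recordings must be chosen from their own signal-to-noise ratios.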